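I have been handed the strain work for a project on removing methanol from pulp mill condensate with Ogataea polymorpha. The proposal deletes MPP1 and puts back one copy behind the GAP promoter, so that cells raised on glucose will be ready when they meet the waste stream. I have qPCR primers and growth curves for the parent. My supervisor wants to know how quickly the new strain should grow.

That one copy would be the only source of an activator that methanol normally induces, and GAP output can fall after the shift. This design weakens target expression, slowing methanol growth in Komagataella phaffii and preventing it in Candida boidinii. Our species needs its own check. I will compare one, two and three copies with a native-promoter complement, measuring induced transcripts, growth and supernatant formaldehyde, then take the fewest copies that match its growth and clearance. Rescued growth need not restore the response to methanol concentration, so if our variable condensate demands that, I will keep the native promoter.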